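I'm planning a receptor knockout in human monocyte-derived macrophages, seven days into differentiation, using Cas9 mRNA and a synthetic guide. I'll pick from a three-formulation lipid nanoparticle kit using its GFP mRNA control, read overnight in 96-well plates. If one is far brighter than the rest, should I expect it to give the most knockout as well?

You'd be extrapolating from a simple delivery to one with two unlike components. When success needs both to function in one place, being good at moving some third item may say little about which carrier wins.

The kit control is a short mRNA, while your experiment depends on a long one plus a small guide. Going by brightness could leave you with more receptor-positive cells than a rejected formulation would.

Don't count on it winning. In human neurons, a big GFP advantage can accompany worse editing, probably because particles package, protect or release the cargoes differently. That evidence is slim, and for macrophages it only raises a suspicion.

To find out, put Cas9 mRNA and the same modified guide, 1:1 by mass, into all three. Run triplicates at two matched doses, and sequence together, allowing up to two weeks if the cultures stay healthy. Drop a formulation only after comparing indels and viability.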